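At 760 nm, a leaf frozen in liquid nitrogen emits light mostly from photosystem I. Some, however, comes from the long spectral tail of photosystem II. Left uncorrected, this contribution makes energy transfer between the photosystems appear greater than it is.

An unwanted contribution can also move. Tissue matrix blended into silk gels fluoresces in the channel used to follow crosslinking, and matrix alone dims when the reagents are added, possibly through oxidation. In leaf and gel alike, the detector reports a sum that is easily mistaken for one of its terms.

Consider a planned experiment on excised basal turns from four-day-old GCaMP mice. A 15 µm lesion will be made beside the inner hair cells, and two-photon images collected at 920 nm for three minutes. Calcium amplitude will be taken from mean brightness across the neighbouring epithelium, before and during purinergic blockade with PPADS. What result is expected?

Mean brightness is another such sum, and it rises whichever term increases. GCaMP stands where photosystem I and the crosslinks stood. The epithelium adds light, as the tail does, and responds to treatment, as the matrix does. Its particular response is to brighten after damage, probably through cell shrinkage, so calcium amplitude may be overstated by an amount that must be measured locally.

The expected trace is a rise lasting about a minute and diminished by PPADS. Epithelium containing no indicator can give that same pattern, which therefore does not demonstrate calcium. Repeat the lesions and drug treatment in several indicator-negative littermates, matching turn, depth, power and gain. Subtract the 30-second pre-lesion baseline and compare absolute changes. Report calcium only where brightening follows expressing cells and clearly exceeds the indicator-negative response.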